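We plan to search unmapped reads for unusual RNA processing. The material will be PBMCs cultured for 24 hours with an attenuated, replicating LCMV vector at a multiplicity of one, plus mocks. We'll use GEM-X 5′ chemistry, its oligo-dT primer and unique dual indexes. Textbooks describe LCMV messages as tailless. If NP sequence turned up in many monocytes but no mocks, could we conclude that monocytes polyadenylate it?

Reads wandering between libraries would be most people's first concern, and your unique dual indexes largely remove it.

The weaker link is that you would infer a molecule's structure from the fact that a method recovered it. That works only if the method has a single way of catching things. When there may be other routes, recovery shows that the molecule was present and says little about how it was caught.

Here you would be taking oligo-dT capture as proof of a tail. The standard 5′ kit readily detects LCMV and Pichinde vector RNAs, although they are not polyadenylated, and around a third of monocytes should be positive in your conditions. The primer possibly binds internally, but that has not been established. Your supposed result is thus the ordinary one, and you would be announcing new RNA processing on no evidence for it. A claim about tails would need direct examination of the RNA's 3′ ends.

What those reads can give you is a map of which cells contain vector, with no custom primers. Aim for at least 30,000 reads per cell. Append NP, GP, L, Z and any transgene coding sequence to the host reference as annotated genes, and realign exposed and mock samples. Count cells with any vector gene, by donor and type. Mocks cannot reveal viral RNA floating in an exposed suspension, so inspect that sample's lymphocytes and empty droplets, and raise the cutoff if needed. Describe the cells that pass as containing vector RNA, which need not mean productive infection.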